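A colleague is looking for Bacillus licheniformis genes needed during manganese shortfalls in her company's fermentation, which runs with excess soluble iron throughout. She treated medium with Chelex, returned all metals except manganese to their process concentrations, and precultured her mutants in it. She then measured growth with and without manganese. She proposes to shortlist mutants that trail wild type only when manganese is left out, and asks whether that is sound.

Her design is sound. Restoring iron causes trouble when the goal is to find genes for manganese scarcity in general, because iron can rescue some mutants and hide them. Her fermentation always has excess iron, however, so a mutant that iron rescues should also be rescued in the process. It is correctly left off her list, and withholding iron would answer a different question.

She should proceed, dividing mutant by wild-type optical density, blank-corrected and before the plateau, and shortlisting strains whose ratio is below one without manganese and nearer one with it.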